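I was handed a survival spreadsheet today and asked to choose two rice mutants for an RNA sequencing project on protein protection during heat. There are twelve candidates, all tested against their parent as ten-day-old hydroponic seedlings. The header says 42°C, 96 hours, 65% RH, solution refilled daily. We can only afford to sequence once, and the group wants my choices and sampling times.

Survival after days of heat partly records how well a shoot holds water, even when its roots never leave the solution. If I just take the top two, I might spend our budget on mutants with fewer stomata.

How drying was that chamber? Vapor pressure deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100). With T at 42°C, I get 2.9 kPa, over twice the value at 28°C.

Before choosing, I need to retest the promising mutants and parent at 65% and near saturation, with ten days of recovery. Humid air should save more plants despite reducing cooling, so I'll pilot the duration to keep some dying. That expectation rests on one cultivar background, which is reason to log leaf temperatures and follow relative water content for 36 hours or longer.

A mutant whose advantage disappears in humid air probably conserves water. I want the two that stay furthest ahead there. I'll sample them and the parent before heating and within the first half hour, when faster heat shock protein induction should show.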